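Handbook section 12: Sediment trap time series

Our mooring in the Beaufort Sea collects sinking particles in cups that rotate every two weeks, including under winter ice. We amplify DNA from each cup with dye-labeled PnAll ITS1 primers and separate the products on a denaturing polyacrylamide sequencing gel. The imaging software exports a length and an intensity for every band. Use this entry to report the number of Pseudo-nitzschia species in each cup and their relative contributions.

Establish what each band is before doing any arithmetic. The primers amplify the cold-water diatom Fragilariopsis oceanica as well, and its band falls within the Pseudo-nitzschia size range.

1. Run sequenced products alongside the samples, measure the sizing offset, and correct all lengths. Keep single-base resolution, because neighboring species differ very little.

2. Sort the bands into three classes. This step has the greatest effect on the result.
   - Targets are P. pungens at 142 bp, P. obtusa at 147, P. seriata at 150 and 151, P. delicatissima at 168, P. arctica at 178 and P. granii at 180. The last two can run a base longer than their sequences predict, and P. australis shares 150.
   - The 190 bp band is F. oceanica. Leaving it in adds a species and depresses all real shares, so a pulse of sinking ice algae could look like a change within Pseudo-nitzschia.
   - All remaining bands are unassigned, even to genus, because other polar diatoms may amplify.

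3. Count target species to obtain richness. Score P. seriata once, since its two bands are genotypes. Add unassigned bands for a separate upper estimate.

4. Divide each target's intensity by the summed target intensity in its lane, so that other genera cannot dilute it. For lanes without targets, enter zero richness and undefined proportions.

5. Record F. oceanica and unassigned bands separately as fractions of whole-lane intensity, so readers can see what was set aside.

6. Repeat step 4 with unassigned bands in the sum, and sequence any that alter the seasonal pattern.

7. Sequence common bands at the outset and periodically, because the size list must hold for our site and gel. Screen available regional diatom sequences for primer matches and product lengths to anticipate overlaps.

8. Label results as shares of amplified ITS1, since they have not been validated against cell counts. Before comparing datasets, match their signal measure, cutoff and denominator.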